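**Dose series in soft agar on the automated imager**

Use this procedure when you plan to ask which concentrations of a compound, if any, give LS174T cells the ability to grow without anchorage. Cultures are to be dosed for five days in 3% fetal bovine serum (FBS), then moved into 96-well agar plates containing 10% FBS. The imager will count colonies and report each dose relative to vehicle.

1. **Prepare vehicle cultures in both 3% and 10% FBS.** LS174T grows in agar from 10% but appears to do badly after about five days in 3%, despite the serum in the agar. This hasn't been formally established, so the pair serves as your check.
2. **Harvest uniformly and load 5,000 viable cells per well.** Unequal handling or loading would distort the counts.
3. **Image all wells with identical settings.** The 10% vehicle wells should consistently show colonies in 10 to 20 days, confirming that the parental reference works.
4. **Inspect raw vehicle counts before normalizing.** Dividing by a weak 3% baseline can produce an impressive dose curve from a compound that only protects existing growth. That curve describes the compound's effect in low serum.
5. **Choose the comparison from those counts.** If the vehicles agree, normalize to the 3% wells as usual. If the 3% wells are lower, keep both vehicles and add the dose series in 10% FBS. Record a gain over normal ability only for doses in that series that exceed the 10% vehicle.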